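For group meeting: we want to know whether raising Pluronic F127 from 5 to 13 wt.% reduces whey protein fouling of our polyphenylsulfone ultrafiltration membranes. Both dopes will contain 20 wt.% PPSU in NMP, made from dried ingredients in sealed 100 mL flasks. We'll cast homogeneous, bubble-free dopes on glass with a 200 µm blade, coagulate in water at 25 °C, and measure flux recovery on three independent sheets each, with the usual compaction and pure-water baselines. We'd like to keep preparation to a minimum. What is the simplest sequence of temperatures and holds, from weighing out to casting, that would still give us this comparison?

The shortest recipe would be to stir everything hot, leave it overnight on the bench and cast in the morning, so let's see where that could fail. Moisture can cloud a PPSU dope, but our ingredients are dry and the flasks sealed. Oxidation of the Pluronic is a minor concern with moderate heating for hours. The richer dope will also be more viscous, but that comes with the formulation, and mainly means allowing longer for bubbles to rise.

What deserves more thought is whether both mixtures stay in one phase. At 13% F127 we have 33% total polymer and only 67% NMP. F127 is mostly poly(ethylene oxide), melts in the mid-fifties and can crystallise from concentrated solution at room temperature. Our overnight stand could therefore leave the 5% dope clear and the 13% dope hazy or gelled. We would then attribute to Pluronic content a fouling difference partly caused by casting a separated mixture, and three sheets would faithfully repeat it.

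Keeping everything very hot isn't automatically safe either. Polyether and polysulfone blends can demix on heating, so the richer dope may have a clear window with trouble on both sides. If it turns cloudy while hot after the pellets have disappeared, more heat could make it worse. Could demixing already have begun at room temperature, leaving no warm window at all? That can't be calculated from the recipe, but experiments indicate that it has at 13%, though not at 5%. Their remedy, on thin evidence, is to chill the cloudy dope and bring it back only to ambient, where it stays clear temporarily.

All heating must therefore come first: about 5 hours of stirring at 120 °C, then about 12 hours of degassing at 60 °C. Once both have cooled, only the 13% flask needs gentle remixing and a sealed hold at −16 °C, with overnight as a first guess. We'll let it return to 20–25 °C and cast both promptly with unheated glass and blade. If haze remains, we'll chill longer, because warming risks separating it again.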